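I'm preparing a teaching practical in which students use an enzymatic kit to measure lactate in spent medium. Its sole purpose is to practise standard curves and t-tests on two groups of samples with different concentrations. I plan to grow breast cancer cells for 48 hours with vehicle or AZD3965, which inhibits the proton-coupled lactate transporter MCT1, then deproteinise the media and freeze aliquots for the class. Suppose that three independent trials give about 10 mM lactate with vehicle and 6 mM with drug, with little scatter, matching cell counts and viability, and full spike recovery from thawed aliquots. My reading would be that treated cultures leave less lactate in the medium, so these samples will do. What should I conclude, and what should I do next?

These samples need only differ reproducibly by an amount that students can measure. The supposed gap is 4 mM, or 40% of the vehicle value. Even if novice pipetting produces a standard deviation of 1 mM, that is four standard deviations, so a handful of measurements per group should usually give a clear t-test.

The concentrations are plausible. Ordinary media contain roughly 5 to 25 mM glucose, and glycolysis yields up to two lactates per glucose, so reaching 10 mM over 48 hours is unremarkable. Serum may contribute around 1 to 2 mM, but does so equally in both groups. Glucose depletion could make the endpoint a poor measure of production rate, but no rate is being claimed.

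Fewer or dying cells could explain lower lactate, but counts and viability match. Drug interference with the kit is answered by full spike recovery in the thawed material. Continued enzymatic conversion during storage is unlikely after deproteinisation and freezing, and lactate itself is stable. Assay saturation would tend to compress the difference and spoil spike recovery, so the dilution used in the trials is evidently suitable for the class.

There remains the mechanism. Some breast cancer lines export lactate through MCT4 and respond weakly to AZD3965, but three consistent trials would settle whether these cultures respond. Lower medium lactate could reflect retention inside cells, reduced production through feedback, or both. Retention alone is improbable, since a few microlitres of cells per millilitre would need molar concentrations to hide the missing amount. However, the proposed reading says only that treated cultures leave less lactate in the medium, which holds either way and is all that the exercise needs.

None of these objections survives as a threat to the practical. It can be concluded with high confidence that the treated media contain less lactate and that the samples are fit for purpose. The next step is to prepare and freeze the class aliquots as planned and run the session.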